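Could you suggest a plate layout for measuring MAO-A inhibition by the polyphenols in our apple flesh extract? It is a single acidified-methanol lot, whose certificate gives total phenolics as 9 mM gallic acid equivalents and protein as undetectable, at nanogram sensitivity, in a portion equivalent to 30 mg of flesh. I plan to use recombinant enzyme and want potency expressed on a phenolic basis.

Apple flesh extracts can mislead when they retain thaumatin-like protein, because the fraction containing it also inhibits MAO-A. Your lot has no detectable protein at a sensitivity that would easily reveal such carry-over, so it needs no separation.

Remove the solvent, bring the sample to assay pH, and plate about eight dilutions in triplicate. Include matched buffer controls, a reference inhibitor and enzyme-free wells for background. Fit the corrected rates against concentration, and report the IC50 of this polyphenol-containing extract in gallic acid equivalents, as you intended.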